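Read that mouse fibroblasts were immortalised with large T, a protein that inhibits p53, and you might decide that they can't mount a p53 response. Yet severe, sustained DNA damage still turns on p53's target genes. The regulator is only restrained, and a strong signal probably rouses enough of it.

Now take E. coli that depends on a mutant enzyme to make biotin. Even with its catalytic serine replaced, the overproduced enzyme can support growth, because a cell needs only a trace of the vitamin. In both cases, something written off retains enough activity to change the result. Keep that in mind as we turn to channels.

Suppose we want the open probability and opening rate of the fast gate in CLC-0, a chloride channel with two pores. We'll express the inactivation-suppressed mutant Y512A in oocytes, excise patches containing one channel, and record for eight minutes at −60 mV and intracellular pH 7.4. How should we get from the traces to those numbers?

The word "suppressed" invites us to count every silence as fast gating. But the mutation, like large T or the serine replacement, leaves the machinery there, in this case a slow gate that shuts both pores together. No strong signal or overproduction is needed to magnify it: each slow closure simply outlasts several fast ones. We would collect too much shut time and report a gate that opens too reluctantly.

How much survives is something you have to know about this mutant. Y512A inactivates roughly once a second here, and some closures last under 200 ms, merging with the tail of the 10 ms fast closures. Trimming visible gaps won't do.

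So idealize at about 100 Hz, plot the cumulative zero-current dwell times semilogarithmically, and fit the initial straight portion. Set a cutoff at five times that time constant, about 50 ms. Before calculating anything, remove every longer zero-current event, with its duration and its entry and exit transitions. Or, if you can still change constructs, use the much cleaner C212S.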